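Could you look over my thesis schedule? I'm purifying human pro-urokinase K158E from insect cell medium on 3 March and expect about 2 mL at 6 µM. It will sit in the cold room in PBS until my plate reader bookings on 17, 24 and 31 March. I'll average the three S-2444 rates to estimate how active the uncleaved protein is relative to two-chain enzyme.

Change the storage, or that average may mostly reflect cleaved protein. Despite resisting plasmin, K158E appears to be cut after residue 158 by urokinase itself, and a month in the cold can raise its activity severalfold.

Include 10 mM benzamidine in the PBS immediately after dialysis. At each booking, pass one portion through a size exclusion column to remove the inhibitor, then read it without delay. Book a session for the fresh protein too. The cleavage evidence is thin and four-week protection isn't established, so remake the batch if later rates climb beyond replicate scatter.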